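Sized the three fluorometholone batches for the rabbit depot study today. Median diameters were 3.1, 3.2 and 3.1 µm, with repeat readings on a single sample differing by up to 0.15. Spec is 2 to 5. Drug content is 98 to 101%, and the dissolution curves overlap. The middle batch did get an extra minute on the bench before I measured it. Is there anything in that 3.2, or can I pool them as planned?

Pool them as planned. The 0.1 µm difference is smaller than the 0.15 µm you see between readings of one sample, so there's nothing to attribute to the extra minute. All three are comfortably in spec, and content and dissolution agree.

Keep a small sample of each batch, mix the pool thoroughly, and record its size and drug content as the values for your study lot.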